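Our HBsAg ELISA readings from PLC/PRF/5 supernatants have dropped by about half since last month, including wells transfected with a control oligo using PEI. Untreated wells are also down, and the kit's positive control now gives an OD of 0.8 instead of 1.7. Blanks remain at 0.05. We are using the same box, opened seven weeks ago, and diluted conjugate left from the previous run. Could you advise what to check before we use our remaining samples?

Suspect the leftover diluted conjugate first, as it loses activity in storage. Your kit control has halved along with the samples, which points to the assay rather than the cells or PEI.

Keep the samples frozen and run duplicate blanks and positive controls with old and freshly diluted conjugate. Bring reagents to room temperature, and check the expiry date, incubation conditions and reader wavelength. If fresh conjugate restores the OD to about 1.7, proceed, diluting it anew each run.

If both stay low, try fresh substrate and wash buffer, then replace the kit. Many are rated for only about a month after opening, and damp strips deteriorate.

Once the control recovers, confirm with a spare supernatant from last month. Rerun affected samples rather than doubling their values, because the loss may not be proportional.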